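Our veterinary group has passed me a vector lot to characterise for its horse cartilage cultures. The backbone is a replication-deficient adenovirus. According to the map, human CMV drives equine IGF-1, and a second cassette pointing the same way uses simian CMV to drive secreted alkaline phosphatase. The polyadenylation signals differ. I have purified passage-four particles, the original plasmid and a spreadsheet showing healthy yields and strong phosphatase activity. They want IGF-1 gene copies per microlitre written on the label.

I cannot assume that each vector genome still carries IGF-1. The two CMV promoters look comfortably different at about 61% identity, but they can recombine, probably through short conserved stretches. The gene between them can be almost gone within three passages, even with different polyadenylation signals. Deleted virus would still give good yields and phosphatase activity, and the plasmid could be flawless. For now, I will treat the lot as possibly mostly deleted.

First, I will draw the likely product, with a single hybrid promoter followed by phosphatase. From the two maps I will pick digests that tell the forms apart, including one that frees IGF-1 on its own fragment.

Second, I will extract DNA from these particles, since an earlier passage cannot vouch for them, and run the digests next to the plasmid. I am looking for extra bands and an IGF-1 band weakened relative to the backbone.

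Third, I will quantify IGF-1 and a backbone target in both samples by digital PCR. Retention equals the IGF-1/backbone ratio of the virus divided by that of the plasmid. The label gets backbone copies per microlitre multiplied by retention. Intact genomes could be fewer still, because a short amplicon cannot show that everything else is present.

Fourth, if the loss is substantial, I will recommend rebuilding with human CMV and EF1α, again with different polyadenylation signals. Choosing an unrelated promoter matters most, even if expression drops. Should the group need CMV for both genes, we could mix two single-cassette vectors and titrate their ratio, provided that they do not need both genes in every cell.

Finally, I will put any replacement through the same checks. Support for both the instability and the remedy is narrow, with no established deletion rate or safe identity threshold, and our genes may behave differently.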